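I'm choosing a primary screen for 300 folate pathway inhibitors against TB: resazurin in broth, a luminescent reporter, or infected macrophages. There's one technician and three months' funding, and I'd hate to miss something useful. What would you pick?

I'd pick resazurin in broth. It's cheap, needs no new strain, and is manageable for one technician. Luminescence is better if you already have a validated TB reporter, since you can follow growth over time, but building one would eat your funding. Macrophages are too laborious and variable for the first pass.

Screen at 2, 10 and 50 µM in duplicate, about 36 plates in 96-well format with controls and water-filled edges. At BSL-3, use 7H9 with OADC, about 10^5 CFU/mL and no more than 1% DMSO. Add resazurin on day seven and read 24 to 48 hours later. Include vehicle, sterile medium, rifampicin and para-aminosalicylic acid controls, and get a pilot Z′ above 0.5 first.

To avoid missing antifolates, keep the inoculum light and avoid routinely adding PABA, folate or methionine, which can mask activity. Retest anything giving 50% inhibition, as these compounds often act slowly. If you can afford one extra arm, add a quarter MIC of sulfamethoxazole to catch potentiators.

Check your strain's methionine synthase gene metH. If it's defective, as in CDC1551, vitamin B12 represses the backup MetE, trapping folate and increasing susceptibility to sulfonamides (other antifolates are uncertain). Macrophages appear to supply B12 but 7H9 lacks it, so screen such strains with 1 µM B12, adding 1 mM methionine if drug-free controls grow poorly. Confirm hits in MetH-intact H37Rv before generalizing.

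Allow three weeks for setup, three for screening and two for dose responses and cytotoxicity. That leaves about five for macrophages, including CFU growth, so take only the best five to ten. Include a couple of broth-inactive compounds if they're potent against the enzyme or designed for host activation, since those are your likeliest misses.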